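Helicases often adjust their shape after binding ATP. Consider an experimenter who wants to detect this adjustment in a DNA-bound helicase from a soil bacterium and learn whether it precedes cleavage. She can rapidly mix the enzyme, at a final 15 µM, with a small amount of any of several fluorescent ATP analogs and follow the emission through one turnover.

She should measure each analog's diphosphate Kd on the enzyme-DNA complex and choose one well below 15 µM, so that the fraction of product bound, [E]/([E] + Kd), approaches one. Choosing by brightness is risky because released product dims, which can cancel the small rise from the shape change. If that change limits cleavage, both events show the same rate, so timing alone cannot order them. She should repeat the experiment with identically labeled ATPγS, confirming negligible hydrolysis during the trace. A slow rise that persists supports a change before cleavage.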